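Whenever you throw part of a sample away, you are betting that it held nothing special. Let me show you two ways to lose that bet.

Grind up worms without detergent and spin out the debris, and you also remove membranes with proteins attached. A mutant may send more of your protein into that pellet. You test the liquid and announce a shortage, although the total hasn't fallen.

Or culture mouse gut overnight with an immune stimulus, and harvest the tissue. Its villi, the little fingers lining it, have fallen off into the medium, and they may hold all the response there was to detect. Both times, the waste contained the part that mattered.

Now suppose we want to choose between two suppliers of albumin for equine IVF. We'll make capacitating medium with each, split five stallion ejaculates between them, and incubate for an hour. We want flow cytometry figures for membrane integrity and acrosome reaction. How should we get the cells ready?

Ask where the waste bin is. On a cytometer, it's everything outside the single-cell gate. And what lands there? You need a fact about sperm for that: in this medium, the motile ones stick head to head. They are our pellet, our lost villi. Stain the sample live, and integrity comes out 20–30 points too low, with total acrosome reaction too high. We might reject the albumin that keeps more sperm swimming.

You can analyse a pellet separately, but pulling live sperm apart damages the very membranes you're testing. So the order matters. Give them a fixable viability dye for thirty minutes, and fix in two percent paraformaldehyde. Now you can be rough. Wash, use one percent Triton for ten minutes, wash again, and stain the acrosomes in Accumax dissociation solution. Then compare with total motility from a separate aliquot. Your intact percentage should be no more than about four points below it.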